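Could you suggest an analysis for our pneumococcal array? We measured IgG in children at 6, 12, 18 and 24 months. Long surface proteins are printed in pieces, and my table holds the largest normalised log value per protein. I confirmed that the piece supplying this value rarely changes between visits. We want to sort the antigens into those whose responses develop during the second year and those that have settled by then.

Go back to the individual pieces before calling any antigen settled. An immunodominant piece can reach a biological plateau or the assay's ceiling early, and then supply the maximum at every visit while responses to its neighbours grow. Your check would pass in exactly that case.

For each child and protein, calculate Pearson correlations between all pairs of pieces across visits. Four visits give noisy estimates, so average over pairs and children. Flag bright proteins that correlate no better than those near background. Plot their pieces against age, and inspect raw intensities for saturation.

Where one piece stays high and level while others change, use the mean of all the log values, including the bright one, with identical pieces at each visit. With three pieces, a rise of d in the weaker two moves the mean by 2d/3, although the maximum stays put.

If the mean still looks level, also report the dominant piece and the rest separately. Evidence for this masking is narrow, so let your plots decide which antigens need rescoring.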